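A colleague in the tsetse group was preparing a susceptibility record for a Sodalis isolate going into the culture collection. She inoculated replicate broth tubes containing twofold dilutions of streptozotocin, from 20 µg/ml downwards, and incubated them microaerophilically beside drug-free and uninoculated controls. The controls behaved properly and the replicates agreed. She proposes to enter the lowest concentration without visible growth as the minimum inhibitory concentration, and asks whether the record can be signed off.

Her reading is correct. These concentrations cause trouble when fed to tsetse females that must breed, because 2.5–20 µg/ml in blood atrophies their ovaries and ends larval production after the first cycle, even with Wigglesworthia intact. Here the drug goes into broth, and the result describes a bacterial isolate for a culture collection. No fly is exposed, so there is no fecundity to protect or measure. She should report the lowest concentration that prevented visible growth, together with the medium, inoculum, atmosphere, temperature and incubation time. The record can then be approved.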